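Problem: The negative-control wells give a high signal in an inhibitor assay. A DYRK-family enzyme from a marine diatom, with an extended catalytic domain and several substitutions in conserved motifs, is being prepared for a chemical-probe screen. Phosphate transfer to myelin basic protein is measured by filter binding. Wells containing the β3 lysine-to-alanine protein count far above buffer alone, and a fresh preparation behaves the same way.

Such counts arise when a contaminating kinase copurifies or when the mutant itself still works. Losing the lysine nearly silences most kinases, but a divergent DYRK can retain around half its activity, which further purification will not remove. The supporting evidence is narrow and the mechanism uncertain, so distinguish the causes directly.

1. Prepare wild type, a mock purification and the lysine mutant in parallel with catalytic-aspartate and activation-loop variants. Include tyrosine to phenylalanine and changes at unusual loop positions.

2. Establish linear conditions by time course, then run replicates with matched enzyme amounts.

3. Convert the counts to percentages using 100 × (mutant − mock) / (wild type − mock).

4. Inspect the raw counts too. A high mock suggests contamination. If the mock and other variants are low while the lysine mutant stays high, shared contamination is unlikely and residual activity is the better explanation.

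Set the screening baseline with a stable variant that reads near mock. Defining a half-active protein as zero halves the assay window and exaggerates inhibition.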